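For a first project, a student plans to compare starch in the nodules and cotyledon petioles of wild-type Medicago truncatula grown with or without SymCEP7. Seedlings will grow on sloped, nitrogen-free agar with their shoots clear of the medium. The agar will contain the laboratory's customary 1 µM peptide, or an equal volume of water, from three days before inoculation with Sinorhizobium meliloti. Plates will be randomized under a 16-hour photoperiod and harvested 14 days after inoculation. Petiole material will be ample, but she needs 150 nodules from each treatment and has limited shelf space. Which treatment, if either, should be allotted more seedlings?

Since petioles are plentiful, your student's allocation depends on which treatment gives fewer nodules per seedling. CEP peptides act through the receptor CRA2 in the shoot to promote nodulation in Medicago. As I recall, SymCEP7 does this when supplied to roots as well as shoots, so keeping the shoots off the agar should not prevent the response. Root-applied peptide can travel in the xylem, and three days of pretreatment gives it time to act.

The main way that expectation could reverse is if the peptide also left less root available for infection. Several CEPs suppress lateral roots at micromolar concentrations. My recollection is that SymCEP7 has comparatively little of this activity, and even CEP1, which does suppress them, increases nodule number. In a 14-day plate assay, many nodules also form on the primary root near the zone that was susceptible at inoculation, so fewer laterals would be unlikely to erase the advantage.

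You might also wonder whether the controls will already nodulate as much as they can on nitrogen-free agar. They should nodulate well, but their number is limited by the plant's own signaling, which is what added CEP shifts. Endogenous CEP production under starvation could narrow the gap, but gives no reason to expect it to reverse. Treated plants might share their carbon among more, smaller nodules, which would matter if she needed a fixed tissue mass, but her target is a count. The matched water addition and randomized plates take care of vehicle and shelf position.

The water control is therefore the group more likely to fall short of 150 nodules, and I would give it more seedlings. The direction rests partly on my memory of this peptide's activity, and I can't supply a reliable fold difference. Set the control number from your laboratory's usual day-14 yield, with a margin for failed seedlings, and give the SymCEP7 group a moderately smaller share.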